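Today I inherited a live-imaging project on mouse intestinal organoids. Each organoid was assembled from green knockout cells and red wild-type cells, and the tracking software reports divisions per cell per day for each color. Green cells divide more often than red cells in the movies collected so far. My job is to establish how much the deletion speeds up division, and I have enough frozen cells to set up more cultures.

The standard analysis subtracts red from green within each organoid, but that assumes red cells behave the same whatever grows beside them. These cells share space and niche signals. If green cells crowd red ones out, I could see a large gap with almost no acceleration.

First, I will grow knockout:red organoids alongside organoids containing green wild-type littermate cells and the same red preparation. I will match the starting ratio, cell number, medium and imaging. Both arms get about equally many independent cultures, because the comparisons I need run between cultures and are noisier than paired ones.

Second, I will keep each color's own division rate. The green share of an organoid cannot tell me which color changed.

Third, I will plot four populations, calling their means K for knockout, Rk for its red partner, C for green control and Rc for its red partner.

Fourth, I will estimate three contrasts with confidence intervals, using cultures as replicates and experiments as blocks. K − C is the knockout's change under competition. Rk − Rc is the change in its neighbors. The corrected gap, (K − Rk) − (C − Rc), equals the first minus the second. It would suffice for relative fitness, but it still includes any slowing of red cells.

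Then I will check that C and Rc are similar and that any red shift recurs. I can call red stable only if the interval for Rk − Rc rules out a meaningful share of the gap. I can also raise the knockout fraction to see whether the shift grows, and grow unmixed organoids to see whether the phenotype needs competitors.

The evidence I know for this comes from one receptor in mouse B cells, so I must measure the size and direction here. Until then, I will report only that knockouts divide faster than the wild-type cells competing with them.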